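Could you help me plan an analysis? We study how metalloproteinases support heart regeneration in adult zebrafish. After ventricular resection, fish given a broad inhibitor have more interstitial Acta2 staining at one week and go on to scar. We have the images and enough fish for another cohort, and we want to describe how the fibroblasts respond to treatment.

Use the new cohort to label fibroblasts independently. In this model they switch on postnb and fn1a/b with no detectable acta2 induction, and the additional Acta2+ cells under broad inhibition lack a col1a2 reporter. Later scarring does not identify those cells.

Collect col1a2 reporter hearts uninjured and at three and seven days, with inhibitor or vehicle. Label Acta2, nuclei and fli1a, since endocardium also transcribes col1a2. Use vascular smooth muscle as your staining control, but leave it out of the counts.

Score about 650 cells per heart for reporter, Acta2, both or neither. Divide double-positive cells by all Acta2+ cells. This fibroblast share will probably be near zero, although the evidence is limited to one reporter and one inhibitor, so verify it with a second fibroblast marker.

Assess the response itself through fibroblast numbers and their postnb and fn1a/b expression. Meanwhile, describe your images as showing more Acta2+ cells of undetermined identity. Even "myofibroblast-like" claims too much.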